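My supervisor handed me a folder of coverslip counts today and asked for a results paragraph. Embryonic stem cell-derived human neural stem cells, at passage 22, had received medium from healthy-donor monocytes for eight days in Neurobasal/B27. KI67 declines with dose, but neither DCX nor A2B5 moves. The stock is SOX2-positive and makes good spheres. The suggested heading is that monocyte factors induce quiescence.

Proliferation can respond in a culture that is unable to reveal differentiation. Neurobasal/B27 can produce just this pattern, and twenty-odd passages can remove the glial response even in a suitable base. SOX2 and spheres do not rule that out, so I cannot use the heading yet.

What I need most is a repeat with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27. I will keep a Neurobasal/B27 arm and feed both from one conditioned batch, at 5%, 12.5% and 25% for eight days. Every dose gets an equally incubated cell-free control, and each base gets an established inducer. Then I will fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) across independent repeats, looking for a treatment effect that depends on the base.

This behaviour is documented only thinly, and our line may differ. If young cells stay flat across media where the inducer succeeds, I will believe the null. Today's paragraph will say that the markers were unchanged in this medium at this passage, and that a response could have been hidden.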